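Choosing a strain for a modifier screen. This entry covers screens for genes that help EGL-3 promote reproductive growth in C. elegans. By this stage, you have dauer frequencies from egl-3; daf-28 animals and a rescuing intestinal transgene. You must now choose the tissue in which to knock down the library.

1. Compare rescue from gut, neurons and muscle against non-transgenic siblings. Convertases sometimes work from tissues lacking detectable substrate, perhaps by secretion, so gut rescue can rival neuronal rescue and misdirect your screen.

2. Delete endogenous egl-3 from each native tissue in daf-28 animals, because rescue alone cannot establish normal need.

3. Screen where deletion increases dauers, after confirming with single-copy rescue.

4. Recheck if you change readouts. Distant rescue has little supporting evidence, labs disagree for unknown reasons, and some traits respond only to expression in specific neurons.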